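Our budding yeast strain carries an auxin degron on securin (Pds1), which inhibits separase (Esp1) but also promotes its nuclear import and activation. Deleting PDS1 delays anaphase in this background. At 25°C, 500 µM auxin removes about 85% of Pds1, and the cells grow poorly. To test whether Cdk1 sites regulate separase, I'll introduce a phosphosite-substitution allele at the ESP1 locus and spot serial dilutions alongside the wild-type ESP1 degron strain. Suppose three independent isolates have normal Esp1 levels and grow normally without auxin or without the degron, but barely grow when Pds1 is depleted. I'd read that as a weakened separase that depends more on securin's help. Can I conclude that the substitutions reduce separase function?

If the substitutions weaken separase, you'd expect cells to cope while securin is there to help with import and activation, then fail when most of it goes. That matches your pattern, and the anaphase delay in the deletion makes it plausible. Three isolates argue against a stray mutation, normal Esp1 levels argue against simple instability, and the healthy controls tie the defect to Pds1 depletion.

But what would we see if the substitutions made separase more active, say by removing a restraint normally set through those sites? With plenty of securin, the enzyme would still be held in check, so the cells would grow normally. Take away 85% of the securin and it could cleave cohesin too early, missegregating chromosomes. Those cells would barely grow, and Esp1 levels could be perfectly normal. So we'd get the same plates from the opposite change.

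Does the deletion phenotype break the tie? It suggests that securin's help is limiting for wild-type separase when there's no securin at all. You have about 15% left, though, and a different separase. That remainder might supply enough help while failing to restrain an overactive enzyme. Nor does the poor growth of the parent on auxin settle it, because the mutant needn't be sick for the same reason.

Where the two explanations do part company is timing. Weak separase should separate sisters later than the control, or not at all, whereas poorly restrained separase should separate them earlier. Colony growth can't show that.

So you can't yet conclude that function is reduced, only that the substitutions sensitise cells to Pds1 depletion. I'd release both degron strains from G1 with Pds1 already depleted and time the separation of a marked sister locus relative to budding, then let that tell you which way separase has shifted.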